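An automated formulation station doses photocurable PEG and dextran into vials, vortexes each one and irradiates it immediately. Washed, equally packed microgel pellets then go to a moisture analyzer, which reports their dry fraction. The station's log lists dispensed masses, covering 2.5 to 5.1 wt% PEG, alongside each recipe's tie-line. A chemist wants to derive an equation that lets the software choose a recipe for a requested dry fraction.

Irradiation follows vortexing with no time for equilibration. Equilibrated droplets would contain the tie-line's PEG-rich concentration, whereas complete homogenization would give the overall concentration, P. Vortexing apparently pushes droplets toward the latter, and curing fixes that state. Swelling and interstitial water then dilute the pellet, leaving a dry fraction approximated by f = a + bP. Fit both coefficients to the logged batches and interpolate with P = (f − a)/b. Keep the timing fixed, because long pauses raise f. Since homogenization is only inferred, verify that equal P on different tie-lines gives similar pellets.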